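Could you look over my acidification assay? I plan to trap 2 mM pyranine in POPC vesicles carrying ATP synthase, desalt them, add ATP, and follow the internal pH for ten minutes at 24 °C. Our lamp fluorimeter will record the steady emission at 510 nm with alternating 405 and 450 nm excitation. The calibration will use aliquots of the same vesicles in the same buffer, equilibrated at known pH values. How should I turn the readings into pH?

Use your calibration curve in the ordinary way. Trapped pyranine needs extra care when a result rests on its excited-state kinetics, since its apparent proton-transfer rate in such vesicles is about half the value in water. You are measuring steady-state ratios against standards in the same vesicles and buffer, so any effect of enclosure is already included.

Subtract the blanks, calculate the 450/405 ratio, and fit the standards' ratios against pH. Read each time point from that curve, staying within its range, and report the pH with no rate correction.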